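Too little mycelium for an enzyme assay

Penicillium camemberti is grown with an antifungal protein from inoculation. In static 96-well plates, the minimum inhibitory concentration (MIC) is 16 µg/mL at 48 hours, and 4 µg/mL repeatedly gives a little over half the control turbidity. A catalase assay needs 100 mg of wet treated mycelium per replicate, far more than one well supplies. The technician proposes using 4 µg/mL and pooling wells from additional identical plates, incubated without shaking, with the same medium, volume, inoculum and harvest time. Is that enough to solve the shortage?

Yes, pooling is a sound solution. A plate MIC becomes an unreliable guide when the culture format changes. In particular, a protein added with the conidia to strongly shaken flasks can prevent growth at a small fraction of that MIC, so such a move calls for a fresh titration reaching well below MIC/100. Here the mycelium will come from static wells under the very conditions in which the dose was tested. Partial growth at 4 µg/mL is already established, and more wells will give more material.

1. Pool the mycelium from one treated plate at 48 hours, drain it in a consistent way and weigh it. Do the same for an untreated plate, since turbidity does not tell you the recoverable mass.
2. Divide 100 mg by each yield per plate and round up to get the plates needed per replicate. If a treated plate supplied 30 mg, for example, you would need four. Add a spare for handling losses.
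3. Prepare at least three independent conidial suspensions, one for each biological replicate, at the usual density.
4. Split each suspension between medium containing protein at a final 4 µg/mL and medium containing the same volume of its buffer. Fill the wells to the usual volume.
5. Incubate without shaking for 48 hours, with your normal precautions against evaporation.
6. Read the turbidity to confirm that inhibition is in its usual range.
7. Pool the wells within each replicate and treatment, keeping replicates separate. Rinse, drain, weigh and freeze all samples in the same way.
8. Prepare the extracts and express catalase activity per milligram of extracted protein, so that a smaller harvest is not mistaken for lower activity.

There is no need to search for a new dose before starting.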